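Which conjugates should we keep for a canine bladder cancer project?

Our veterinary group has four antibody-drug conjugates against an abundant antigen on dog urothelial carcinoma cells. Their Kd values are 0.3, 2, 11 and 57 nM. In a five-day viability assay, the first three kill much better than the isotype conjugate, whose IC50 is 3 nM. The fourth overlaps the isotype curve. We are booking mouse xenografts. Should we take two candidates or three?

Overlapping curves can arise because potent conjugates kill cultured cells through pinocytosis or free payload before a moderate binder occupies much antigen. Calculate occupancy as C/(C + Kd), with C at the isotype IC50. Ignoring avidity, your fourth gives 3/60, or 5%, so its result is uninformative. It could even be your best, since tight binders tend to stick near tumor vessels and clear faster through their target.

Take all four, provided they internalize, are well made, and still bind cells specifically after conjugation when titrated well above Kd.

Compare them with the isotype conjugate in xenografts at equimolar doses and matched drug loading. High doses hide differences, so step down about threefold until they separate, and watch six to seven weeks for regrowth. Stain tumors for your antibody at 24–72 hours and follow blood levels for at least three weeks. Choose on lasting low-dose control and tolerability.

The evidence for moderate binders is narrow, and mice lacking the canine antigen cannot show on-target toxicity in dogs, so assess that separately.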